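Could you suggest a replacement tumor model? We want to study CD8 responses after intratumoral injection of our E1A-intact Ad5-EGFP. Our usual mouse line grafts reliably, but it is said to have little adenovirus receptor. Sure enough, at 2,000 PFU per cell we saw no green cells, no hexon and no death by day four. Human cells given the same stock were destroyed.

Hold on to your line until you have checked it for E1A. Neither its receptor reputation nor those negatives establish failed entry. Mouse cells can express early viral genes, go no further, and still become better immune targets.

Set up your line and the human cells at 0, 10, 100 and 1,000 PFU per cell. Wash and harvest one sample immediately to measure carryover, then collect the rest at 24 and 48 hours for E1A Western blots. Check doubtful bands by RT-qPCR, including a reaction without reverse transcriptase. Replace the model only if the highest dose yields no E1A and the human control works.

If new E1A appears, stain for MHC I and CD80 at roughly 100 PFU per cell, with no EGFP gate. Both may rise in cultures that look untouched. Then compare vehicle, live virus, UV-inactivated virus and unarmed vector in immunocompetent mice, adding CD8 depletion to test dependence. That confirmation matters because little is known about how widely this behavior holds across lines and backbones.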